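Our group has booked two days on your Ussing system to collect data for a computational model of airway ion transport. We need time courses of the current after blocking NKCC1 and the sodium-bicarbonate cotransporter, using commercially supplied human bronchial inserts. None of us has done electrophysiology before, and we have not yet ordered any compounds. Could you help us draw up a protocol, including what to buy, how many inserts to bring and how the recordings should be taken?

Bring 30 fully differentiated inserts, ideally from three donors: six each for bumetanide first, S0859 first, vehicle and CFTR-blocked controls, plus six spares. Confirm insert format and chamber count with us before ordering, as each run takes about two hours. Have cultures arrive a week early to recover.

Buy bumetanide (for NKCC1), S0859 (for the bicarbonate cotransporter), amiloride, forskolin, CFTRinh-172 and DMSO. Freeze aliquots of 1000-fold stocks.

1. Use bicarbonate Ringer with glucose on both sides at 37 °C, gassed with 95% O2/5% CO2.
2. Correct electrode offset and fluid resistance using a blank insert.
3. Mount, clamp to 0 mV, check resistance and settle for 20 minutes.
4. Add apical amiloride (100 µM), then forskolin (10 µM), waiting for each plateau.
5. Add basolateral bumetanide (100 µM), S0859 (30 µM) or DMSO. Record until flat, allowing 20 to 30 minutes.
6. Add the other blocker (DMSO again for vehicle controls) and wait likewise.
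7. Finish with apical CFTRinh-172 (10 µM).

Sample every second, mark additions and export raw traces with the insert area. Use your first run as a pilot.

S0859 can briefly raise the current, possibly through calcium-activated chloride channels, which distorts fitted rates. Measure this in the CFTR-blocked controls by adding CFTRinh-172 before forskolin, with three inserts per blocker order. Fit your test traces after the transient ends. For the early time course, subtract the baseline-corrected control response as an approximation, but only if it returns to baseline, or you'll remove real inhibition.

For the model, include a delay for mixing and diffusion through the filter. S0859 responses may be small, and it also inhibits other transporters, so use leftover inserts to test it in bicarbonate-free HEPES buffer without CO2.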